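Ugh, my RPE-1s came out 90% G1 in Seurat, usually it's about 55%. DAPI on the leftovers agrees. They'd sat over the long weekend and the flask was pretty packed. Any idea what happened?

They almost certainly became contact inhibited. RPE-1s arrest readily in G0/G1 at confluence, and spent medium over a long weekend would add to that. Since DAPI agrees, Seurat is fine; it just labels quiescent cells as G1. Low MKI67, TOP2A and MCM transcripts in your data would support that.

Replate at about 20 to 25% confluence in fresh medium and harvest roughly 48 hours later, at 50 to 70%. Give them an extra passage first if you need a properly asynchronous population, since they restart in partial synchrony. Check DAPI before making libraries.

If G1 stays high at low density, test for mycoplasma and thaw a fresh vial. Before the next long weekend, split around 1:20.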